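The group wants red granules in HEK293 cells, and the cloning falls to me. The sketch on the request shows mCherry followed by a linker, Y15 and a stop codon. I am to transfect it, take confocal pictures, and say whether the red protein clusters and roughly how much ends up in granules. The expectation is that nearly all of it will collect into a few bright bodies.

This needs a different layout and a second plasmid. Ending a fluorescent protein on Y15 gives weak assembly, as is known for superfolder GFP in this cell line, so I will start with the tag at mCherry's N-terminus and verify clustering. Even then, I should expect an even red glow, because a cargo's own oligomerization governs whether its clusters become visible. A monomer needs a tagged tetramer to draw it into granules.

First, I will build start, Y15, short glycine linker, mCherry, HA, stop, keeping all fifteen residues. I will build tetrameric Azami-Green the same way as the scaffold.

Second, I will prepare two red controls, one lacking Y15 and one with a strand-breaking proline substituted into its middle. Each red construct gets transfected with and without scaffold, and one dish gets no DNA.

Third, I will measure polarized red emission in the dishes without scaffold, subtracting the untransfected signal from each channel. Anisotropy is r = (I∥ − G·I⊥)/(I∥ + 2G·I⊥), where I∥ is parallel intensity, I⊥ is perpendicular intensity and G compensates for detector bias. Clustered fluorophores pass energy to one another, which reduces r.

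Fourth, I will pair those values with the pictures. Diffuse red with reduced r means unresolved clusters. Diffuse red with control-like r suggests no assembly, so I would inspect tag placement, expression and whether the fusion is intact.

Fifth, I will measure the red share in the green granules across many co-transfected cells. I expect somewhat under half, with wide variation. These granules barely recover from bleaching, so I will not describe them as liquid.

Finally, I will confirm by pelleting lysates, allowing for small clusters staying in the supernatant.

I am ordering both N-terminal constructs and telling the group to plan around partial recruitment.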